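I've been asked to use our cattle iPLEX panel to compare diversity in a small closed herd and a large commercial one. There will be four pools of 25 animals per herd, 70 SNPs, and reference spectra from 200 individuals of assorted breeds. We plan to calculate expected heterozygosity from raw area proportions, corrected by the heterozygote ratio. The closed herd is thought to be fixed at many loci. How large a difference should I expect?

Much of this comparison rests on measuring things that aren't there. If absence yields a small positive reading, fractions at the extremes creep toward the centre, while those already central hardly change. Two groups can then be biased unequally by an identical procedure.

In iPLEX, a lost allele will often still be given an area, probably from noise in the baseline. A fixed locus read as 0.1 would contribute a heterozygosity of 0.18 instead of zero. The commercial herd's intermediate frequencies would be little affected. I can't predict the true gap, but I expect this plan to understate it, and to reassure the breeders about alleles that are already gone.

I'll start with the reference spectra, taking x and y as the A and B areas minus their own uncertainties. Sums below about 3 become missing, other negatives become zero, and p is atan2(y, x)/(π/2). The evidence for subtraction is slim, so I'll confirm that homozygotes contract while heterozygotes hold still, and inspect rare alleles for erased peaks. The heterozygote ratio can't bring homozygotes back to 0 and 1, so I'll process the pools likewise, interpolate between each SNP's three genotype means, clamp at the ends, and only then calculate heterozygosity.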